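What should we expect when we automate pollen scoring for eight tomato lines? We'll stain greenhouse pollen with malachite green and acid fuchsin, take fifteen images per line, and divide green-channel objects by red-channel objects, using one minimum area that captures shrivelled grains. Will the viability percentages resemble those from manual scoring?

You will be trusting shape to identify each object, and that overcounts whenever something else has a similar profile. Bird pathologists meet this when a vessel crammed with small parasites is recorded as a single giant parasite.

In some grapevines, the mimic is a small stained blob, probably leaked cytoplasm, which adds to green without adding to red. I can't say that tomato does this, but any line that does would score too high and seem more fertile than it is.

Inspect every line for blobs beside viable grains, and measure both. Leave the red minimum low enough for aborted grains, but set a separate green minimum just under your smallest viable grain. If size separates blobs from grains, manual and automatic scores should then agree in each line.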